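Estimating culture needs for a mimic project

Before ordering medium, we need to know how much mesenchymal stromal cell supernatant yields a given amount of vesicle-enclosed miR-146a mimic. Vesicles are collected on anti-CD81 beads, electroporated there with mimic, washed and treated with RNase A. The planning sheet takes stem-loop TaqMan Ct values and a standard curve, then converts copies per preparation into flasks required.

Enter only values from beads blocked before they met the mimic. Otherwise, adsorbed mimic survives cleanup, counts as cargo and makes you order too little medium.

1. Resuspend the washed vesicle-coated beads in half the final volume of electroporation buffer, leaving room for additions.
2. **Add poly(A) carrier RNA to 25 µg/mL and wait 5 minutes at room temperature.** This step matters most because it limits adsorption, although it does not improve uptake. The carrier can stay in for stem-loop assays, but check any assay using poly(A) tailing.
3. Add the remaining buffer, followed by mimic to 10 ng/µL.
4. Compare short pulses at 1 and 3 kV/cm with no pulse, because the customary 1 kV/cm may load less. A 0.2 cm cuvette needs 600 V for 3 kV/cm. Check buffer alone for arcing first.
5. Move samples promptly into 5 mM EDTA to limit aggregation, and keep them on ice for 45 minutes.
6. Wash once magnetically with 200 µg/mL RNase A in Tris-EDTA, then rotate in fresh solution for 20 minutes at room temperature. Further washes mainly cost vesicles.
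7. Optionally, freeze in that solution at −20 °C for three days to reduce background. Expect to lose about half the U6 reference, so compare fresh and frozen halves first.
8. Calculate enrichment as E_mimic^ΔCt_mimic / E_U6^ΔCt_U6. E is the amplification factor per cycle, and ΔCt is unpulsed minus pulsed for identically blocked and stored samples.
9. Verify that blocking lowers unpulsed signal and enrichment rises with field. Include vesicle-free beads normalised to a spike-in, remembering that they overstate adsorption.
10. Confirm enclosure with detergent plus nuclease, since aggregates can resist RNase. Then plan from pulsed minus unpulsed copies.

These settings rest on one cell line, bead type and cargo, so run a pilot before ordering. Elution and functional delivery are untested.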